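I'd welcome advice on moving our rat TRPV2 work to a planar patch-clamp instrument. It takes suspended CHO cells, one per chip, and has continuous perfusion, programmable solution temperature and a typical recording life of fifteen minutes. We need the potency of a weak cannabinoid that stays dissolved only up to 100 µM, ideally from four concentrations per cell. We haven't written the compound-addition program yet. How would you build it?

Start with the time budget. You need several settled responses from a short-lived preparation, and you can't push the stimulus any harder. In that position it is tempting to boost the signal and accept whatever has developed when time runs out. Yet a large response may still be only partway to its destination.

Your four additions get roughly three minutes each, after setup. In conventional whole-cell recordings, heat-sensitized rat TRPV2 can remain well short of steady state after minutes with a weak cannabinoid at room temperature. I suspect that chips will be no different, in which case the software would fit underestimated currents and return a misleading potency.

The practical answer on a conventional rig is to prime with heat and then stay warm, because priming alone leaves the response too slow. Its mechanism is unknown, so pilot it on your instrument. First check that the temperature at the cell reaches the set value, and that untransfected cells keep their seals when heated.

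Then program one agonist-free ramp to about 60 °C at 5 °C/s, at −70 mV. You should see inward current rise steeply near 55 °C. Follow this with a constant, subthreshold 42 °C for the baseline and for 10, 30, 60 and 100 µM, making sure that every addition arrives at that temperature. Advance only when the current has flattened.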